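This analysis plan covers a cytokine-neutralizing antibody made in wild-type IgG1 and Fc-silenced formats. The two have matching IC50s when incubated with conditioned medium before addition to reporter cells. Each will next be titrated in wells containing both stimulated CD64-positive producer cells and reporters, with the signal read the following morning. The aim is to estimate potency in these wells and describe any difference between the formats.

The primary measure for each antibody will be its co-culture IC50 divided by its premixed IC50. We expect about one for wild type and about ten for the silenced format. Cytokine released continuously beside reporters appears harder to neutralize, and CD64 anchoring seems only to recover the lost potency. A ratio between formats alone could therefore be misread as a wild-type improvement. Dilutions will start near 2,000 times baseline to accommodate a twentyfold rise. These expectations rest on one cytokine and producer line, so baselines will be remeasured alongside, using the same readout.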